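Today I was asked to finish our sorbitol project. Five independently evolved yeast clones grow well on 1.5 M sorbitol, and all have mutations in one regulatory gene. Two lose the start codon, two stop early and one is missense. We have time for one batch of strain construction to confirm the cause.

That batch should put exact evolved changes, including the missense and a start loss, into the ancestor's native gene. These alleles might retain activity, so a deletion could be sorbitol sensitive even while matching them on salt or an osmotic reporter. I cannot say how likely that is, so any deletion is only a comparator. I will spot tenfold dilutions of ancestor, rebuilt strains and evolved clones on 1.5 M sorbitol and plain medium. If a rebuilt strain matches its evolved clone, the allele is sufficient, whatever the deletion does.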